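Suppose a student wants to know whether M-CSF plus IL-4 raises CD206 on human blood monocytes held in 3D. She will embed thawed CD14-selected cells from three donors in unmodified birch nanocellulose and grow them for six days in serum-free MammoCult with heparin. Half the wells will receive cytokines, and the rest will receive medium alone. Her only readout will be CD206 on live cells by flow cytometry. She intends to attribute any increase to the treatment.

**Question 1. When would a nanocellulose scaffold undermine this kind of comparison?**

It would do so if the gel induced the marker itself. Phosphorylated nanocellulose does this under her culture conditions, making roughly four in five cells CD206-positive without added cytokines, about as many as M-CSF plus IL-4 on plastic. Wells given medium alone would then be far from a resting baseline, and a cytokine response could be hard to see. Carboxylated and sulfated gels appear weaker even at similar stiffness, probably owing to their different surface groups.

**Question 2. Does that concern apply to her experiment?**

No, because her gel is unmodified. It leaves CD206 at about the level of untreated plastic, around one cell in five. CD206 is also all she is measuring, so she needn't assume that the gel is neutral in any other respect. Her medium-only wells are a suitable baseline.

**Question 3. How should she run the cultures and interpret them?**

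1. She mixes one part 10× PBS into 19 parts sterile gel, then one part concentrated cells into 20 parts of that mixture, aiming for 2 million cells per mL.
2. She plates 40–50 µL per well in a 96-well plate and adds medium to 200 µL, including 50 ng/mL M-CSF in the treated wells.
3. On day three, she feeds every well with 100 µL of medium and gives the treated wells IL-4 at 20 ng/mL.
4. On day six, she removes the medium and digests each gel in 100 µL of 5 mg/mL cellulase for one hour at 37 °C.
5. She stains for viability and CD206 and compares treated with untreated wells within each donor, because signal strength differs greatly between donors.

She should proceed as planned and read a consistent increase as the effect of the cytokines.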